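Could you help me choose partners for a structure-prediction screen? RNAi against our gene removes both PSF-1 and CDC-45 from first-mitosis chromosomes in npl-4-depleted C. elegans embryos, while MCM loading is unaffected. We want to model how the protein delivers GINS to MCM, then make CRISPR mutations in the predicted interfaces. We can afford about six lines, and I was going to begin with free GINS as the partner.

Establish that GINS delivery is the affected step before choosing partners. Loss of an activator such as SLD-2 also strips CMG from mitotic chromosomes, so you could spend all six lines on the wrong mechanism.

1. Repeat the knockdown with NPL-4 intact, using tagged PSF-1 and histone. Run untreated, dnsn-1 RNAi and mcm-10 deletion embryos as references for normal initiation, failed assembly and slow activation.
2. Follow the maternal chromosomes by the polar body from the close of meiosis II. Both defects delay decondensation. During that delay, compare chromosomal PSF-1 with nucleoplasm, calibrating against your references.
3. If PSF-1 fills the nucleus normally but stays off the licensed chromosomes, pursue assembly. Model your protein with GINS, CDC-45, MCM and DNSN-1.
4. If PSF-1 persists on them, confirm CDC-45 is present and prioritise surfaces of assembled CMG. Test whether your protein needs CDC-45 or GINS to bind chromatin, as known activators do.

Score the eventual mutants in this same early window, since their mitotic phenotypes would be equally ambiguous.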